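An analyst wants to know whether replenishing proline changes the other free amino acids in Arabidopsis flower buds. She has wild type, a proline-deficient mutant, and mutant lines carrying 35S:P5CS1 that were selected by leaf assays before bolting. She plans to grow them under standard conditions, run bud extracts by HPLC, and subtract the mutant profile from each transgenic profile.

A quick subtraction could suggest that proline changes nothing when the buds never received any extra. Write transgenic bud proline as B + E, where B is the mutant baseline and E is the construct's contribution. Subtracting the mutant leaves E. But 35S-driven P5CS can shut down around flowering, taking E toward zero whatever the leaves contained. Selecting only stable lines may eliminate every candidate.

Mild salt can restore floral proline, so apply 100 mM NaCl (5.84 g per liter) twice weekly from flowering onset until harvest, and collect buds formed during treatment.

Salt also shifts native metabolism by an amount S. Treated transgenics therefore contain B + S + E′, where E′ is the construct's contribution under salt. Subtracting unsalted mutants leaves S + E′, whereas subtracting salted mutants isolates E′. Hence all three genotypes need both watering regimes.

Using at least three inflorescence samples per group, confirm that E′ is clearly positive and total proline approaches unstressed wild type before interpreting other amino acids. This check matters because evidence for the treatment is limited. Lower the dose if wild-type pollen is damaged.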